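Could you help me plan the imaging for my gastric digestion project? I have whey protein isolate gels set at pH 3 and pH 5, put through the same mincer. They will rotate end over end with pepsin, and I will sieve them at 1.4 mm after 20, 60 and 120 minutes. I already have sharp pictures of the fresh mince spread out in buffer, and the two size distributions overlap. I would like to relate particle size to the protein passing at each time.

Add an imaging tube for every time point, because pictures of separated, undigested mince can overpredict passage. Your pH 5 pieces should pass freely, but tacky pH 3 pieces can hold together through gentle rotation and be caught whole. Ease each tube into a wide dish and take the first picture in its own fluid. With watershed splitting off, size each clump as d = 2√(area/π), and compare the area share above 1.4 mm with retention. Add buffer afterward for a second picture of the fragments. The pairing has not been validated, so try it on spare tubes first.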